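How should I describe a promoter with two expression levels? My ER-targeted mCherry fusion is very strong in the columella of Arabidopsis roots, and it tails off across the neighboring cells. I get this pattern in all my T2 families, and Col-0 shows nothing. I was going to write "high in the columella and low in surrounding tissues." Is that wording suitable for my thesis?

Check the nuclei of the dim cells first. ER-targeted constructs can also produce free mCherry, which spreads through plasmodesmata and imitates low expression in every family. Take thin, high-magnification confocal sections, exposed for those cells. Expressing cells should show a network and a ring around a dark nucleus. If the neighbors instead have glowing nuclei and cytoplasm, fading away from the columella, they are probably importing the protein. In that case, claim expression only where you see clear ER signal, and note that weak activity elsewhere is not excluded.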